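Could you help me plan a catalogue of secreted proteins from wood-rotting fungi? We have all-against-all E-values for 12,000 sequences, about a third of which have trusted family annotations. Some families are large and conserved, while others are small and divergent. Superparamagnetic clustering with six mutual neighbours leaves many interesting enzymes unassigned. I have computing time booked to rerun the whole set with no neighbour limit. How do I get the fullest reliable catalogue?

Use that time to raise the neighbour limit, K, in stages, fixing assignments as you go. A single unrestricted run also adds edges to families you have already resolved, probably blurring their boundaries. Those families can supply most of the added errors even when the newly placed enzymes are mostly right.

1. Remove pairs with E above 0.1 and calculate distances as d = −1/log10(E).
2. Build the mutual graph at K=2. With 20 spin states, heat from near zero until every cluster melts, using steps of 0.01 and 200 iterations per step. Start each step from the preceding configuration, and link neighbours whose spin correlation exceeds 0.5. Check that finer steps change little.
3. Collect leaf clusters at whatever temperature they appear. These melt without dividing into two or more subclusters of at least three sequences.
4. Freeze their assignments, which is what protects your good families. Replace each leaf with the member whose summed distance to the others is smallest.
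5. Cluster the representatives and all unassigned sequences at K=6. Repeat the extraction and freezing, continuing through 20, 64 and all neighbours. Score each representative by its first assignment.
6. At each stage, take clusters with at least four annotated members and give each the annotation shared by at least half of those members. Count true positives (TP), false positives (FP) and false negatives (FN). Compare coverage and error, (FP+FN)/(TP+FN), with fixed-K runs, and report sensitivity with and without unclustered sequences as misses.

Stop when additions become too unreliable for your catalogue. Expect several percent more coverage, though accuracy may not beat your K=6 run and early mistakes will persist.

The evidence on where errors arise is thin, so check it in your fixed-K runs. The error change equals the change among shared sequences, plus errors among gained sequences, minus former errors among lost ones.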